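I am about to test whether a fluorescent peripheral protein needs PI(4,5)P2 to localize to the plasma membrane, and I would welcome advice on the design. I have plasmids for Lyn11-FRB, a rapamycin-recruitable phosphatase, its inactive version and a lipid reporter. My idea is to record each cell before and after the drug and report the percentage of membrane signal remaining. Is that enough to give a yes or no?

Add cells without Lyn11-FRB. The anchor alone can reduce a protein's membrane localization, leaving little for rapamycin to release. Your inactive control would suffer equally, and percentages would disguise the low start. The evidence comes from one protein, so find out whether yours is affected.

First, image the protein by itself, with the anchor and with all components, keeping expression, DNA amount and timing equal. Give free EGFP and lipid reporters their own wells.

Next, score L = 100 × M/(M + C), where M and C are mean membrane and cytosolic intensities, and compare those scores directly. Full release leaves 100 × L(EGFP)/L(baseline) percent. If your baseline were only a quarter above the floor, it would leave 80%.

Should the anchor depress L, reduce its dose or change tethers, confirming restored localization and continued reporter release.

Finally, follow any weak response with about 14 hours of constitutive 5-phosphatase IV expression without anchor, against inactive enzyme and protein alone. Check that the PI(4,5)P2 reporter detaches and a phosphatidylserine reporter remains. Loss requiring active enzyme supports dependence, though it does not prove direct binding.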